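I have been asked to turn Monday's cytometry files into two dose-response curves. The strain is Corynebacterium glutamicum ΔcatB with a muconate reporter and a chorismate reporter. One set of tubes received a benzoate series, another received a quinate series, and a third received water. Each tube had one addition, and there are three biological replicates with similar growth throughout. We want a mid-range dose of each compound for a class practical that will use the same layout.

Could quinate be inflating my benzoate curve? That is a concern when cells receive both, because quinate can amplify the benzoate-driven signal without becoming muconate or lighting that reporter alone. But every tube here had one addition, and the practical will work the same way. No cell meets both feeds, so mixture controls would answer nothing we need to know.

I will subtract the water control, plot mean fluorescence against dose with the replicate spread, and choose a dose near the middle of each curve's rising section.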